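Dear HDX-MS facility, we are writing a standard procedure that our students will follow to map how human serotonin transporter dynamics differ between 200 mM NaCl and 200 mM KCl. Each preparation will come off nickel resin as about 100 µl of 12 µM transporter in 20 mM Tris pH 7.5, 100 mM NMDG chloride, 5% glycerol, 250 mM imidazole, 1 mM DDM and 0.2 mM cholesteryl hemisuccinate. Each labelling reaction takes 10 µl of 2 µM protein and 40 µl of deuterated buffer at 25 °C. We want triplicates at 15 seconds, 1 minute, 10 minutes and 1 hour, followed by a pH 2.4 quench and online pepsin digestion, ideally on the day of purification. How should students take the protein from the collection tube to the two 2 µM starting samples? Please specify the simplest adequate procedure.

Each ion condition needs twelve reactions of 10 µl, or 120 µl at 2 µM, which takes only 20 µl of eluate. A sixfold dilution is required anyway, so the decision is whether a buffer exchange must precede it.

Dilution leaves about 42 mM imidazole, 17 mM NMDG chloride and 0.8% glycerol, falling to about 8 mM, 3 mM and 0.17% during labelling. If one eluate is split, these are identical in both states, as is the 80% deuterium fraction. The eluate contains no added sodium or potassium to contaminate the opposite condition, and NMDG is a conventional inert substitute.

Does an identical amount of imidazole have an identical effect in both tubes? It cancels only if the sodium and potassium states respond to it equally, and the premise of the experiment is that those states differ. Imidazole is a small aromatic base, partly protonated at this pH, and the protein binds an aromatic amine. At 42 mM, even a very weak interaction could alter one conformation more than the other. That does not establish that it happens, but any such effect would repeat in every replicate and be credited to the ion.

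Justifying dilution would mean measuring both salts with and without imidazole. Removing it takes minutes, and there is protein to spare: 50 µl of eluate makes 300 µl at 2 µM, so even half that covers the 120 µl needed.

Students should split the eluate into two 50 µl portions and pass each through two successive 0.5 ml spin desalting columns, since a few percent of 250 mM is still millimolar. Equilibrate the columns in 20 mM Tris pH 7.5, 1 mM DDM, 0.2 mM cholesteryl hemisuccinate and either 200 mM NaCl or 200 mM KCl. Measure the recovered protein, dilute to 2 µM in the same buffer, and hold for 30 minutes at 25 °C before labelling that day.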